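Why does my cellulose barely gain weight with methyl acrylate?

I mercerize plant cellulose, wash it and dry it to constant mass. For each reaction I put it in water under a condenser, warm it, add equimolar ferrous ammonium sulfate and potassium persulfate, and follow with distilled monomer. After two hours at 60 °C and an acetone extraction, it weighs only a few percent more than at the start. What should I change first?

Best answer: The usual response is to purge with nitrogen, but that cannot help reagents enter a closed fiber. Drying probably collapses the pores that mercerization opened, and your cellulose has only minutes to recover.

Stir 0.5 g slowly in 100 mL of water for 24 hours at room temperature, then run your reaction in that same water in a fume hood. This can turn almost no gain into a near doubling of mass. Keep the condenser and the equimolar iron. Air is tolerated in that arrangement, and cutting the iron for fear of radical scavenging can lower the yield.

Extract with acetone for 72 hours in a Soxhlet, dry, and calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.

The evidence behind this advice is narrow, so run soaked and unsoaked portions of your own fiber in replicate, lengthening the soak until grafting levels off. If it remains poor, check temperature, persulfate dose and reaction time. Try nitrogen after those.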